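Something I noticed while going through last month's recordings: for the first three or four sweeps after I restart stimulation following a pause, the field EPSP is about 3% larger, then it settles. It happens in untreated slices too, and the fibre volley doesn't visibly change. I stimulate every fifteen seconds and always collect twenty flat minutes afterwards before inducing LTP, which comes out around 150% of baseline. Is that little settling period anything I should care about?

No, that's normal, and your protocol already takes care of it. Even at one stimulus every fifteen seconds, synapses can sit at a slightly depressed steady state. During a pause they recover, so the first few responses are a little larger until that steady state returns. The unchanged fibre volley fits a synaptic explanation, although a change as small as 3% would be hard to see in the volley anyway.

The settling is over in about a minute, and you then collect twenty flat minutes, so those sweeps never enter the baseline against which your LTP is measured. There's no reason to reanalyse last month's recordings or change the stimulation rate.

If a future experiment involves pausing just before a measurement, decide beforehand to omit the first four or five sweeps in every group. Otherwise, carry on as you are.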